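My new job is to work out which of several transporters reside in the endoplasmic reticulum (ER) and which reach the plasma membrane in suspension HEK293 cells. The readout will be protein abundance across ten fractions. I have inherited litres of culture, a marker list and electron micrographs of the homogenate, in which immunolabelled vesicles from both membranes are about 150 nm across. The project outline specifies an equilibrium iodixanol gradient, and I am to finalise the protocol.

I should ask which physical property could distinguish this pair. Choosing a gradient by habit can be a mistake when organelles differ mainly in diameter, because pelleting rate rises with diameter squared. That is probably why a fine series of spins can resolve gently released mitochondria and peroxisomes better than a light gradient does.

My vesicles are both about 150 nm across, so there is no such size advantage to exploit. ER and plasma membrane tend to be a weak pair for pelleting anyway. Density is the sensible property to try, and I have enough cells. The gradient stays.

I will lyse gently in detergent-free isotonic sucrose, clear at 200 × g and spin the membranes to equilibrium. Iodixanol does not behave alike in every laboratory, so I will first blot a trial run for calnexin and the sodium-potassium ATPase. If their distributions differ, I will label each replicate as one multiplex and scale each profile to sum to one. Before assigning transporters, I will inspect later principal components and check cross-validated marker F1 scores.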